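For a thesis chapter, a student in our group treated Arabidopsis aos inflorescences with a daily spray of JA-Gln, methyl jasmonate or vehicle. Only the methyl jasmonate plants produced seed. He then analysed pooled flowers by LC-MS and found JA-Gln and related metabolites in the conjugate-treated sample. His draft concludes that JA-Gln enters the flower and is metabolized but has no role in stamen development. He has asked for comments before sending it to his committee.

The conclusion does not follow, because nothing shows that this assay can detect an active conjugate. Spray JA-Ile, the established hormone, on aos and you should expect next to no seed. Even free jasmonic acid is unreliable. Seed from methyl jasmonate establishes only that the plants were capable of rescue.

The chemistry does not close the gap. Pooled flowers mix anthers with everything around them, and can contain about wild-type amounts of JA-Ile while remaining sterile. Poor access to anthers in unopened buds is the likely explanation, although it rests on sparse, indirect evidence.

His priority is a working JA-Ile control. He should set up groups of six or more plants for two weeks of daily spraying with 500 µM JA-Ile, 440 µM methyl jasmonate or 0.1% Tween-20 vehicle, isolating the methyl jasmonate group because of its vapour. Sterility in that group would call for troubleshooting.

If JA-Ile fails, as is likely, he needs another route or readout. Immersion and 1 mM solutions offer little hope. Dosing the bud interior or assaying COI1 binding with several JAZ proteins is worth trying, with no guarantee of success.

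After JA-Ile has rescued in repeat runs, he should give JA-Gln in exactly that way beside the three controls. He should treat both aos and aos gh3.10 jar1, since aos can recycle released jasmonic acid into JA-Ile. LC-MS should confirm that the triple mutant makes none above the background in extraction blanks and untreated aos. His table should list plants responding and siliques on each, giving no weight to unrepeated single siliques.

Failure beside successful JA-Ile would then mean lower activity or poorer delivery. Seed in aos alone would point to conversion. Seed in the triple mutant would suggest activity without JA-Ile, possibly from another metabolite, bearing in mind that methyl jasmonate also rescues it slightly. Until then, the chapter should describe JA-Gln's activity as unresolved.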